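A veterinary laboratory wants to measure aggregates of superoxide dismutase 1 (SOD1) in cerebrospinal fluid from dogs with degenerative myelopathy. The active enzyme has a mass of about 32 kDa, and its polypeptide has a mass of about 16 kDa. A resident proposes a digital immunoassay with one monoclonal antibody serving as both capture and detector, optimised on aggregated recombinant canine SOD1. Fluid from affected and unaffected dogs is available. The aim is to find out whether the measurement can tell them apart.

**1. What could make unaffected dogs read high?**

The masses show that native SOD1 is a dimer. One subunit can bind the bead while the other binds the identical detector. The proposed assay may therefore count healthy enzyme, which could swamp any difference due to aggregates.

**2. How should the resident redesign the assay and choose the antibodies?**

She should capture through an epitope available in every conformation and detect one that only unfolding uncovers, confirming that both antibodies recognise canine SOD1. She should then run the old and new pairs on identically collected fluid from at least ten dogs per group. The better pair separates the groups and puts unaffected dogs near the blank, even with a fainter signal. Recombinant aggregates cannot settle the choice, because a pair can respond strongly to them and to normal dimers as well.

**3. What remains uncertain?**

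The design is borrowed from plasma p53 and is only a hypothesis for SOD1 until that comparison is made. The new pair may also count unfolded single chains. Pull-down and super-resolution imaging with the same antibodies, using denatured monomer as a size reference, can establish whether aggregates are present.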